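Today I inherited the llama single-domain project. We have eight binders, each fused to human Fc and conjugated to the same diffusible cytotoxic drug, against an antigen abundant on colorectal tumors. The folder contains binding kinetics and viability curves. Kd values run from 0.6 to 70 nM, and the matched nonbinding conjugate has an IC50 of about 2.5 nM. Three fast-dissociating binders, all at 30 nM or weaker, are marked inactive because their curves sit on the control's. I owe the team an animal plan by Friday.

I will recommend advancing on specific binding and internalization, then choosing the lead in long xenograft experiments at reduced doses. The three "inactive" binders stay in contention.

My reason is occupancy, C/(C + Kd). With C set to the control's IC50, I get about 8% at a Kd of 30 nM and 3% at 70 nM. Avidity could raise those figures, but the cells are probably dying from pinocytosed conjugate or free drug before these binders engage. A dish also gives no credit for escaping capture near vessels or avoiding rapid clearance through the target. Any rule that demands beating the control could cost me the winner.

First, I need to confirm internalization and specific cell binding after conjugation, titrating to around a micromolar for the weakest. Failure there, or poor conjugate quality, is my reason to drop something.

Second, I will add antigen-negative cells to the viability assay and treat it as a description of drug sensitivity and background killing. If we cannot house eight candidates' worth of mice, I will preserve variety in affinity and epitope.

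Third, all animal groups get equimolar doses with matched drug loading, including the nonbinding conjugate, which will show whether responses depend on the target.

Fourth comes the part I must protect from budget cuts. I will keep dividing the dose by about three until the candidates differ, and measure tumors for six to seven weeks. Stopping early would miss rebound.

Fifth, I want satellite tumors stained for human IgG at 24–72 hours, using a reagent that recognizes Fc, and blood levels for at least three weeks. Matching exposure in week one would not reassure me.

Finally, I will weigh lasting low-dose control together with tolerability, since an effective conjugate may still need a gentler payload.

The support for this is thin and may not transfer to our format. If our binders miss the mouse antigen, the mice will also hide target-dependent uptake in normal tissue.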